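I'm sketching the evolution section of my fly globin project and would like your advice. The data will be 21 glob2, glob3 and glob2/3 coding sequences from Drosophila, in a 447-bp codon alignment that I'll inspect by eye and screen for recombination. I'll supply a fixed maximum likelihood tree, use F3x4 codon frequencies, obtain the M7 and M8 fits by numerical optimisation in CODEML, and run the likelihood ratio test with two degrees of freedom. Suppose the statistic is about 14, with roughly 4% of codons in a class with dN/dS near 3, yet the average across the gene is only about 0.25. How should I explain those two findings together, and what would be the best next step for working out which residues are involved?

A gene-wide dN/dS averages over very different sites. Here, 4% of codons at 3 contribute 0.12, leaving the other 96% averaging about 0.14 to give 0.25 overall. Among 149 codons, the fast class represents roughly six. A statistic of 14 with two degrees of freedom gives p of about 0.001.

Optimisation errors need not cancel between the models. M8 could stall at a local optimum, but that would understate the statistic, and it has already found a class well above one. A false positive would require M7 to have stalled by about four log-likelihood units, which is unlikely for this simpler model. Restarts from several initial values are a cheap confirmation.

M8 also differs from M7 in being able to accommodate a separate group of neutral sites, so it can win without positive selection. An estimate near 3 makes that less plausible than one barely above 1, and comparison with M8a would address it directly. Shared tree and codon-frequency assumptions do not guarantee cancellation either, but inspection and recombination screening address major sources of spurious signal, and nothing given suggests a large remaining bias.

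The findings are therefore compatible: most of the protein is under purifying selection, while a few codons show evidence of positive selection. The best next step is to read the Bayes empirical Bayes results from M8, prioritise sites with posterior probability above 0.95, and map them onto a globin structure relative to the haem pocket and surface. Fewer than six may pass, since evidence for a class is stronger than evidence for each member.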